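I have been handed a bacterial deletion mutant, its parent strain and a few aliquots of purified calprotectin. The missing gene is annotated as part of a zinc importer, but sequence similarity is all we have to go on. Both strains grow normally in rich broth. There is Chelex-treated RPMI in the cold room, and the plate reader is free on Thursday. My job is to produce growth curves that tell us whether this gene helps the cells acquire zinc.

My instinct is to keep all the trace metals low, but what would the parent be starving for? Calprotectin captures manganese as well as zinc, and a working zinc importer cannot fix a manganese shortage. Both strains could stall together, and I would wrongly dismiss the gene.

So my main series gets 25 µM MnCl₂ and no added zinc, with calcium, magnesium and iron restored. I will cover 0–400 µg/mL calprotectin. The top dose binds about 400 ÷ 24, or 17 µM, manganese, which leaves some for the cells.

Alongside it, I will run series with neither metal, with 25 µM zinc, and with both. After looking over the curves, I will divide growth at 10–12 hours by that of the same strain and medium without protein. I am looking for a mutant that trails with manganese alone and catches up with zinc. TPEN sensitivity and complementation would back that up.

The evidence for this design is narrow and results differ between labs, so I will first pilot doses, timing and manganese tolerance.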